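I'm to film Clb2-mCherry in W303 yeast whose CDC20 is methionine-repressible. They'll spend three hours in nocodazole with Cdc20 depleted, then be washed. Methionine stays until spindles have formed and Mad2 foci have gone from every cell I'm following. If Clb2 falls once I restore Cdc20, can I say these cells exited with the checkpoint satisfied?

I'd be reading readiness from a switch being thrown, which is risky if the switch can flip while preparations continue. After an ordinary nocodazole washout, Clb2 often starts falling with Mad2 still localized, probably because the last unattached kinetochores restrain APC/C poorly.

But that race needs Cdc20 to be available while some kinetochores are still signalling. Here the two never overlap. APC/C lacks its activator throughout reattachment, and gets it back only after Mad2 has left, so there is no active checkpoint to slip past.

Yes, then, I can say so. I'll smooth each background-subtracted trace and time the sustained decline from methionine removal, as usual.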